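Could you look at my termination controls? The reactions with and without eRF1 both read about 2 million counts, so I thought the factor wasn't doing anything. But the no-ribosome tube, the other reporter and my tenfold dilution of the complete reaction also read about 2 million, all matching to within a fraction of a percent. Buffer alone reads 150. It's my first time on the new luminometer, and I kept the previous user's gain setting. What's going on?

The detector is almost certainly saturated. A tenfold dilution cannot match the neat reaction that closely otherwise, so these readings say nothing about eRF1 yet.

1. Lower the gain or add an attenuation filter until your brightest sample reads well below the ceiling, around a tenth of it.

2. Read tenfold serial dilutions and work where each step gives a tenfold drop. If the gain won't go low enough, dilute all samples equally.

3. Reread every control at that setting, using fresh aliquots and substrate, with empty wells between samples to limit crosstalk.

Watch the no-ribosome tube, which should be near background. If it remains comparable to the complete reaction, test the components individually for luciferase or ribosome contamination, and use fresh tips to exclude carryover.

Even on scale, omitting eRF1 may barely lower activity in long, purified reactions, since stop codon readthrough can yield active luciferase. This varies between systems, so blot for longer, RNase-resistant products before dismissing the factor.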